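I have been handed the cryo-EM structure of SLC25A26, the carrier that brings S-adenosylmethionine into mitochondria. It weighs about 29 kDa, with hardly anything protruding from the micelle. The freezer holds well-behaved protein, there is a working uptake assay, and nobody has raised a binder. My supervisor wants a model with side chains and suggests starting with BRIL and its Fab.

What I need is mass that stays still relative to the carrier, and BRIL junctions can hinge however carefully I design them. Does a relative have a loop-binding nanobody? Uncoupling protein 1 does, between helices 4 and 5. Provided my loop is comparably long, variable and nonessential, I will swap in that epitope and its supporting residues, keeping register and omitting linkers. Then I will make the nanobody NabFab-compatible and add NabFab with its elbow nanobody. With only one precedent, I must test uptake and inspect the carrier's own density.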